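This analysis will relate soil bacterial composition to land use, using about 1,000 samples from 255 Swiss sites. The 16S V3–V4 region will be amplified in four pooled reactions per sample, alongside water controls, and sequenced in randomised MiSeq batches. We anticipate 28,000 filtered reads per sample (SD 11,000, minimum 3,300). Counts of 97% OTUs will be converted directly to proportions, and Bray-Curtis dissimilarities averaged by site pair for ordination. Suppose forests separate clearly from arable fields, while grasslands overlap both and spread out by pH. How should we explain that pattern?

Let's start with what moves Bray-Curtis. On proportions, it is half the summed absolute differences in relative abundance, so common and moderately common OTUs carry much of the weight. A clear separation means that a substantial share of the community has shifted.

Could unequal depth produce that? Shallow samples miss rare OTUs and estimate the others more noisily, which inflates their dissimilarities even after conversion to proportions. In diverse soil, that will be noticeable at 3,300 reads. But this is the extreme, and most samples should have roughly 17,000 to 39,000. We also have about four samples per site, so averaging dilutes an occasional shallow one, although it doesn't remove the general upward bias. To create our pattern, depth would need to differ greatly by land use and also track pH within grasslands. Randomised batches remove the obvious route to that, so we should expect some extra scatter, too little to build this structure.

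Then we ask whether land use and soil chemistry are entangled. They almost certainly are, which matters for causal wording while leaving the pattern real. Forest soils are often more acidic, whereas arable fields tend to occupy favourable soils and are limed, fertilised and tilled. Grasslands range from acidic alpine pasture to calcareous or managed meadow. Since pH strongly sorts soil bacteria, we would expect acidic grasslands to resemble forests and near-neutral ones to resemble arable fields.

So we should explain the ordination as real compositional differences associated with land use, with pH probably the main gradient underneath. Forests and arable fields occupy contrasting soil conditions, and grasslands overlap both because they span those conditions. The ordination alone doesn't tell us how much management causes the difference, but the ecological reading stands.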